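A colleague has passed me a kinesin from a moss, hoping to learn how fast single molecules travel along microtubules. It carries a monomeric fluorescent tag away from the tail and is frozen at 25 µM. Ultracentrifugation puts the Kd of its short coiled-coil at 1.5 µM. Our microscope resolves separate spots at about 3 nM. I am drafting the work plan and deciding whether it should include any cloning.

Cloning can wait. Although less than 1% would be paired at equilibrium at 3 nM, over 80% is paired in the stock, and the Kd cannot tell me how quickly that changes. Weakly dimerizing myosin X walks when freshly diluted, despite autoinhibition, so this kinesin deserves a try.

I will have microtubules mounted and in focus, then dilute the concentrated motor and flow it in immediately, repeating this for every chamber. Whether these particular dimers survive loading is unknown. More runs from fresh dilutions than from aged ones would suggest that they do.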